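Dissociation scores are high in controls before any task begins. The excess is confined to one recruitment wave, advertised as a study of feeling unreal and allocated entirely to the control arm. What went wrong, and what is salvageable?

The advert most likely attracted people who already feel unreal, and putting that whole wave into one arm turned self-selection into a group difference. The wording may also have primed their answers. Either way, allocation was not random for that wave, but the other waves should be usable if they were randomised across both arms.

Check the allocation log first to see whether this was a manual decision to fill the control arm or a software fault that could affect other waves. Confirm that the wave had the same questionnaire version and scoring. Then look at any trait or history measures: longstanding symptoms point to selection, while raised state scores alone suggest priming.

For the analysis, I would do the following:

- Base the primary result on the waves randomised to both arms, with baseline score and wave as covariates. Remove the affected wave whole, since dropping only its high scorers creates a new bias.
- Report the full sample as a sensitivity analysis. Baseline adjustment or matching cannot fully repair it, because nobody recruited through that advert received the intervention.
- Avoid relying on change scores. High scorers may drift down on retesting or have little room to rise, which could exaggerate your effect.
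- Keep the wave as a separate descriptive sample, useful for questionnaire properties or exploratory work on high dissociators.

If too few controls remain, recruit more with the original advert and randomise to both arms, perhaps two to one in favour of control. If that wave supplied all your controls, the group comparison cannot support a causal claim, leaving you with within-arm changes and pilot data for a rerun.

Record the exclusion decision before looking further at outcomes, and report it as a deviation. Next time, use one neutral advert, such as "a study of perception and attention", with concealed block randomisation within each wave. Check, too, whether any of the high scorers meet your protocol's threshold for follow-up or support.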